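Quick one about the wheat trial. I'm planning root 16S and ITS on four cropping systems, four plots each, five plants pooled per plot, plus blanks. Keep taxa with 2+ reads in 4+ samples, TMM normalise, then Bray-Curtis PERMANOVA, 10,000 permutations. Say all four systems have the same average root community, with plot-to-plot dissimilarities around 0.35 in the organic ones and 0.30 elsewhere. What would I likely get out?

The main thing to weigh is that PERMANOVA can respond to differences in spread as well as differences in average composition, and your organic plots are a little more variable. That becomes serious when the spreads differ greatly or when group sizes are unequal, particularly if the smaller groups are the more variable ones. You have four plots in every system, and 0.35 against 0.30 is only about 17% more spread, or roughly 1.4 times the variance. In a balanced design, that should move the false-positive rate only slightly, perhaps by a percentage point or so.

I also considered whether the processing could create a separation. Requiring presence in four samples can retain a taxon that happens to occur in just one system, but the filter ignores system labels, so the permutations account for such coincidences. TMM likewise has no systematic compositional shift to act on in your scenario. Pooling five plants leaves the plot as the unit, which is the right thing to permute, within blocks if the trial is blocked.

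You would most likely get a non-significant result for both 16S and ITS, with pseudo-F near 1. Expect R² around 0.20, because system uses three of your 15 degrees of freedom and picks up that share of the variation by chance. The p-value could fall almost anywhere, with roughly a 5–7% chance of being below 0.05 for each marker. An ordination should show overlapping groups, with the organic ones perhaps slightly looser. You can report a dispersion test alongside, though with four plots per system it will probably miss a difference this small. The analysis is fine as planned.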